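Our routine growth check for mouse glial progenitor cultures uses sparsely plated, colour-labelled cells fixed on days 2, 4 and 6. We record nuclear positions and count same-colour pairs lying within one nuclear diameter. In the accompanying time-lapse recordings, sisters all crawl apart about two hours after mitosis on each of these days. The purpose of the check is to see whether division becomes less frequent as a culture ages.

1. Consider how long pairs last. Counts mislead when separation slows with age, as in maturing mouse cortex, where astrocyte sisters remain paired after division has nearly stopped. Here, sisters part equally promptly on every day, so pairs do reflect recent division.
2. Calculate 100 × paired cells / labelled cells scored for each culture. Keep the distance cutoff constant, because changing it alters the percentage.
3. Compare the days as usual. With pair lifetime short and steady, a falling percentage means that division is becoming less frequent.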